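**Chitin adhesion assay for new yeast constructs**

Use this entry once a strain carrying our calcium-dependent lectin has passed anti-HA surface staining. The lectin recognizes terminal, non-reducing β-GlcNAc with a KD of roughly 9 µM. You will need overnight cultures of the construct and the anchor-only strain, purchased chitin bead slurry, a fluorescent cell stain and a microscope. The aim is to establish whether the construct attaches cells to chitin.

The usual approach is to rinse the beads and add cells, but this can make a working construct look dead. Untreated beads apparently expose too few chain ends for multiple lectins to hold a cell, even with good display. Step 2 matters most.

1. Rinse away the storage solution and set some beads aside untreated, so you can see what digestion changes.
2. Partially digest the remainder with mixed endo- and exochitinases, such as those from *Trichoderma viride*. Cutting within chains makes new non-reducing ends and can turn almost no adhesion into heavy coverage. Try 0.1–1 mg/mL at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. These conditions are unvalidated, so assay each sample and keep the mildest that clearly separates the strains without breaking the beads.
3. Wash the beads well, because released GlcNAc and diacetylchitobiose compete at micromolar levels.
4. Suspend stained cells in binding medium with 10 mM CaCl₂, since this lectin needs calcium.
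5. Mix cells and beads 3:1. Pair each strain with each bead preparation to reveal nonspecific sticking.
6. Add 1 mL medium to 200 µL of mixture, invert, and incubate for two minutes. Invert again, allow ten seconds for settling, and remove the supernatant. Repeat once. Beads sink faster than loose cells.
7. Count about ten comparable fields per condition and report attached/(attached + free). Cells already washed away are excluded, so this is not the fraction of input bound.
8. Do not score clumping as adhesion, because displaying yeast may bind each other. In a separate aliquot, 25 mM EDTA should disperse calcium-dependent clumps.
9. Include a tube with free GlcNAc, which should reduce specific attachment.

Expect heavy coverage only for the construct on digested beads. The supporting evidence is limited to one lectin, one bead source and brief incubations, so retain the untreated comparison.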